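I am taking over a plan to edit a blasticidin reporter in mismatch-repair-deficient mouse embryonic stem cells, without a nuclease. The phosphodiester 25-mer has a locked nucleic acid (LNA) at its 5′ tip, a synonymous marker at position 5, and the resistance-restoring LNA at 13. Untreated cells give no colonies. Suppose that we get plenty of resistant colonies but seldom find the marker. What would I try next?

Most people would blame transfection, but plentiful colonies with no background would mean that the oligo is getting in.

I should think instead about why one part of a molecule would arrive without another, despite an armoured end. Protecting a tip helps against degradation that begins there. It offers nothing against a break further along, which releases the tip, its protection and everything up to the break.

That seems to be the fate of this arm. After annealing, an unknown endonuclease apparently takes off six to eight nucleotides, which would include my marker. The terminal LNA raises colony numbers while scarcely changing the proportion marked. If I responded with a stronger cap or more cells, I would still be discarding roughly nine clones in every ten.

My next oligo will protect the bonds immediately 3′ of the marker, with phosphorothioates at 5–6, 6–7 and 7–8. The marker stays ordinary DNA, position 13 stays locked, and the other linkages stay unmodified. It is tempting to put the block nearer the centre, from 8 to 11, but that retains the outer change only about half the time, probably because it leaves room for a cut.

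Adjacent placement can reach about 90%, though I can't assume that for a new reporter. I'll test the redesign beside an unprotected oligo, compare marked colonies per cell plated, and sequence ten clones from the main run if retention is at least 70%.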